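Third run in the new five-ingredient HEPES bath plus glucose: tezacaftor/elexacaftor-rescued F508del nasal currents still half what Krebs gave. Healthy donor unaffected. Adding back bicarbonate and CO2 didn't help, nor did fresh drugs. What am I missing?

My best bet is phosphate. Five ingredients probably means NaCl, KCl, CaCl2, MgCl2 and HEPES, leaving out the phosphate and sulfate that Krebs supplied. Without bath phosphate, corrector-rescued F508del current can fall while wild-type holds up. Sodium-coupled phosphate uptake may help the poorly gating mutant open, though the mechanism isn't settled.

Run sister inserts on one day in Krebs, your HEPES bath, and HEPES plus phosphate, comparing CFTRinh-172-sensitive currents. Match your Krebs phosphate or use 1.24 mM K2HPO4 plus 2.4 mM KH2PO4, on both sides, reducing KCl to hold potassium constant. Add calcium last to avoid precipitation, and recheck pH. Keep apical sodium, which the effect needs, by making any chloride gradient with sodium gluconate.

1. If phosphate restores the response, keep it in. Treat your three runs as underestimates, even as a percentage of wild-type, and repeat them rather than rescaling.

2. If it doesn't, compare chloride, potassium and osmolality between recipes, especially any apical chloride gradient you previously used. Match those and set pH to 7.4 at 37 °C, since HEPES adjusted at room temperature drops about 0.2 units on warming. Then try restoring sulfate, and add HEPES to Krebs to test for inhibition by the buffer itself.

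3. If Krebs now reads low too, look at passage, medium lot and differentiation, because the cultures have probably changed.

The healthy donor doesn't clear the bath, since wild-type channels already open well and the cells may have enough CFTR to mask a partial loss. If the add-backs fail, return to Krebs and keep results from the two baths separate.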